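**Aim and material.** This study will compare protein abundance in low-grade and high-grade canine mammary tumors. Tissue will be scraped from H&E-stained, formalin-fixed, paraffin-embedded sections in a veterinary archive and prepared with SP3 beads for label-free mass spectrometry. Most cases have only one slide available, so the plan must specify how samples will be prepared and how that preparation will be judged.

**Preparation and analysis.** The customary approach reduces and alkylates before clean-up and judges success by identification counts, but in H&E-stained human brain it loses up to 80% of peptide while counts at equal load stay similar. We will check this risk in canine tumors.

Lysates from expendable, matched H&E and unstained sections will be split between reduction and alkylation before or after bead washing. The endpoint will be peptide yield from equal tissue amounts. If only the customary order shows a staining deficit, all cases will be washed first, then reduced, alkylated and digested.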